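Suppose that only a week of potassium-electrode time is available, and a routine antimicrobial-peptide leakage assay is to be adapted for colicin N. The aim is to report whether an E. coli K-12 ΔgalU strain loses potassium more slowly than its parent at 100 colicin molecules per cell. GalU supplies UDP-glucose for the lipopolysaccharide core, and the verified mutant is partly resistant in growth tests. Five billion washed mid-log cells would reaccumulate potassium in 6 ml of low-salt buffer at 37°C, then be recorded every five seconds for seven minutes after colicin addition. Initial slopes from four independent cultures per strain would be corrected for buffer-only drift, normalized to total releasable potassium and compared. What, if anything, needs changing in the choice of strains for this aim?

I need these strains to show whether deleting galU slows potassium loss at this dose. Colicin N uses the lipopolysaccharide core and OmpF to enter, then forms pores in the inner membrane, so a truncated core should plausibly delay leakage. Could the parent be too insensitive to show a contrast? A long O-antigen can shield the receptor, but K-12 lacks one while retaining the core. The mutant's partial resistance also implies that the parent responds.

Next I ask how the mutant could look slower if it really leaked just as fast. It might reaccumulate less potassium, giving a smaller raw slope, but normalizing to total releasable potassium handles that. Its altered envelope might leak spontaneously, but the buffer-only correction covers that. One odd culture should not decide a comparison with four per strain.

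Could both traces be too faint? Five billion cells at roughly a femtolitre each and 200 mM potassium hold about a micromole, or around 170 µM if released into 6 ml. That is comfortably measurable in low-salt buffer. At 100 molecules per cell, I expect the parent to leak over tens of seconds to minutes, which suits the sampling. A nearly flat mutant trace would still answer the question.

The deletion could also lower OmpF levels or alter other uses of UDP-glucose. That would matter if I were attributing the difference to colicin binding the core, for which I would want more strains. But any of those routes would still mean that the ΔgalU strain loses potassium more slowly, which is all I aim to report. The mutant is already verified, and complemented or ompF strains would use scarce electrode time on a different question.

Nothing needs changing in the choice of strains. I will run the mutant against its parent as planned.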